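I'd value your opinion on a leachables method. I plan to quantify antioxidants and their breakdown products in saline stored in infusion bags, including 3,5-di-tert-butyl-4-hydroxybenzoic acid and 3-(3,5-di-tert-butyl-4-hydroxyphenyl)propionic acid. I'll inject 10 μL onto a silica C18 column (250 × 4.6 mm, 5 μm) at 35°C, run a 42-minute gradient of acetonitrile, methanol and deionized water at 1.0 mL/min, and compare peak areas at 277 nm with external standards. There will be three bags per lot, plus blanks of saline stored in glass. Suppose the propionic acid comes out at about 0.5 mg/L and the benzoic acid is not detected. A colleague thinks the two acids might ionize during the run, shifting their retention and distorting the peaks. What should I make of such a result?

The starting point is the charge on each analyte. Both carboxylic acids have aqueous pKa values of roughly 4.5 to 5, while deionized water sits at around pH 5.5 to 7 with almost no buffering capacity. Organic solvent raises the pKa values, but does not reliably keep the acids neutral. Their ionization will therefore depend on the gradient, dissolved carbon dioxide, the column surface and the injected sample itself.

This matters because the anions are much less retained on C18 than the neutral acids. The bulky tert-butyl groups preserve some retention in water-rich eluent, but at the high organic content usually used for antioxidants, the anions can elute near the solvent front. Partial ionization tends to give drifting, broad or distorted peaks. External standards compensate only if they behave like the samples, and a saline injection creates a different local ionic environment from a standard in solvent. Glass-stored blanks contain no analyte, so they cannot reveal the mismatch.

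The effect need not be large to change the result. If the saline is injected directly, 0.5 mg/L puts only 5 ng on the column, giving a small peak whose area is sensitive to broadening and baseline placement. The propionic acid's chromophore is insulated from its carboxyl group, so its main problems are peak assignment and integration. The benzoic acid's carboxyl is conjugated with the ring, so ionization can also alter its response at 277 nm, and a shifted or flattened peak could be missed altogether.

The colleague's concern is therefore justified. The 0.5 mg/L is provisional, and the non-detection does not establish that the benzoic acid is absent. The samples should be rerun with about 0.1% formic or phosphoric acid in the mobile phase, bringing the aqueous component below pH 3. Fresh calibration and bag saline spiked with both acids should then confirm retention, recovery and detection limits. The neutral antioxidants should be largely unaffected.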